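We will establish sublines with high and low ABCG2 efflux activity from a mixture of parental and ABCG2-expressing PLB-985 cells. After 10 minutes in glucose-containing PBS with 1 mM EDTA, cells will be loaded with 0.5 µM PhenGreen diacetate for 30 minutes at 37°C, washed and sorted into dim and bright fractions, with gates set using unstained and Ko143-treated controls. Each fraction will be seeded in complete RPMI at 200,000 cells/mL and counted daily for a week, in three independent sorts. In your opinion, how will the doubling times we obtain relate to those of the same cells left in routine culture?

The main thing to consider is the dye itself. Esterases convert PhenGreen diacetate into a fluorescent metal chelator, and cells with little ABCG2 accumulate the most. If it withheld enough iron or zinc for long enough, the bright fraction would grow more slowly, which could be mistaken for an effect of ABCG2. Trapping can raise the intracellular concentration well above the 0.5 µM applied, so some brief binding of the labile metal pool is plausible.

To change a week's growth curve, though, that depletion would have to last for days or kill cells continuously. You are giving a single 30-minute pulse, washing, and returning the cells to serum-containing medium that resupplies iron and zinc. The dye is not replenished, leaks out, and is halved at each division. Even an initial loss of cells would lower the starting point of the curve without changing its later slope. Lasting inhibition is therefore unlikely.

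The EDTA step and the sort could also stress the cells, but ten minutes with an extracellular chelator in the presence of glucose is mild, and suspension myeloid lines generally tolerate sorting well. At most I would expect a small dip in viability or a lag during the first day. Your seeding density is high enough for good recovery.

I expect both fractions to double at essentially the same rate as the corresponding cells in routine culture, roughly once every day to day and a half, with no meaningful disadvantage for the bright, low-efflux fraction. Fit the exponential part of the curves, and split the sorted and routine cultures alike before they pass about a million cells/mL, since they will reach that within the week.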